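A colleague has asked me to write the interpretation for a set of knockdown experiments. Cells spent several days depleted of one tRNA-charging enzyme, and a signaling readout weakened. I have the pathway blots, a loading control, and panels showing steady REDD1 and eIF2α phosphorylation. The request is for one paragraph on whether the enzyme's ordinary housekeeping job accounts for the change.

Data like these come from letting cells adjust for days, lysing them, and loading the same amount of protein in every lane. That last step erases any shared loss. Even a short-lived protein may hold its level if its breakdown slows, and translation can stall without eIF2α being involved. Synthesis could therefore be intact or down by some 70%. Too few synthetases have been examined for me to guess which.

I need to request a two-hour [³⁵S]methionine/cysteine labeling in replete medium, timed to the phenotype. From acid-precipitable counts per cell, I'll compute (knockdown − blank)/(non-targeting − blank), where the blank receives 100 µM cycloheximide half an hour early.

A low value means a second experiment. We would hold translation near that level with graded cycloheximide for as long as the knockdown lasted, refreshing drug and medium daily, and cross-check with lactimidomycin. Then I could see whether inhibition alone shifts the phospho-to-total ratio the same way.

Today I can only write that the two markers were unchanged and protein synthesis was not measured.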